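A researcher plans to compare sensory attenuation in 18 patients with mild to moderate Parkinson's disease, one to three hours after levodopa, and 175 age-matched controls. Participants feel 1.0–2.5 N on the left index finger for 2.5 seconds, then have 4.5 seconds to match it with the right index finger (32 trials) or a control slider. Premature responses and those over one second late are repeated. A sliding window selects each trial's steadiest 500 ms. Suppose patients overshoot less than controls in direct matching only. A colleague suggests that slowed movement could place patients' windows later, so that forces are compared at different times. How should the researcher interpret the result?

Force matching relies on the brain predicting the touch produced by its own movements and reducing the perceived intensity of that touch. Someone pressing directly on their own finger therefore uses too much force to reproduce a target. With a slider, the usual relationship between action and touch is absent, so matching is more accurate. The difference between conditions estimates attenuation. In each trial, force rises and then levels off when the match feels right, and the sliding window finds that plateau whenever it occurs.

The colleague may well be right that patients' windows fall somewhat later. For this to explain their smaller overshoot, however, they would have to be still building force when time ran out, or their settled force would have to decline substantially during the extra delay.

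Neither is likely here. These are light presses by medicated patients with mild to moderate disease. Slowing might add roughly a few tenths of a second, perhaps a second, which leaves ample time for a 500 ms plateau within 4.5 seconds. Very late responses are repeated, and selecting the steadiest stretch works against sampling a rising or falling force. Such a short delay at these forces should produce negligible fatigue. Any fading of the remembered target should also affect slider matching, where the groups agree. A later window thus captures the same event in both groups, namely the force the participant has settled on as a match.

The researcher should interpret the result as reduced sensory attenuation in medicated patients, supported statistically by the group-by-condition interaction. Their normal slider performance argues against a general problem with feeling or remembering the force. The finding is consistent with weaker predictive attenuation of self-generated touch, and it describes Parkinson's disease under levodopa treatment, since the design does not separate the disease from its medication.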